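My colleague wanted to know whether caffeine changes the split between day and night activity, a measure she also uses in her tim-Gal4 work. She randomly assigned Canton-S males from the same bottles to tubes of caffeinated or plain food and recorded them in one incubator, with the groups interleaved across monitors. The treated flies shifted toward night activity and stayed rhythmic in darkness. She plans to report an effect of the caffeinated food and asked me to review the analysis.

These are wild-type Canton-S flies, so neither group is making a Gal4-driven protein. That settles which controls she needs.

In her tim-Gal4 work, a similar result from overexpression would need more scrutiny. With that driver, even an unrelated protein can alter the day/night split while period and rhythm strength stay normal. Driver-only and UAS-only flies miss the problem because they lack the driven protein, so she would have to show that her protein differs from others, such as β-galactosidase and luciferase, expressed in the same way.

Nothing is overexpressed in the feeding experiment, and reporter crosses would answer no question about it. The groups share their genotype, rearing and recording conditions, which makes plain food the appropriate control.

She should proceed with the standard analysis. For each fly, she can take mean day activity D and mean night activity N, calculate (D − N)/(D + N), and compare the groups within each lighting condition. Showing D and N separately will clarify what changed. If the difference holds, she can report it as planned.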